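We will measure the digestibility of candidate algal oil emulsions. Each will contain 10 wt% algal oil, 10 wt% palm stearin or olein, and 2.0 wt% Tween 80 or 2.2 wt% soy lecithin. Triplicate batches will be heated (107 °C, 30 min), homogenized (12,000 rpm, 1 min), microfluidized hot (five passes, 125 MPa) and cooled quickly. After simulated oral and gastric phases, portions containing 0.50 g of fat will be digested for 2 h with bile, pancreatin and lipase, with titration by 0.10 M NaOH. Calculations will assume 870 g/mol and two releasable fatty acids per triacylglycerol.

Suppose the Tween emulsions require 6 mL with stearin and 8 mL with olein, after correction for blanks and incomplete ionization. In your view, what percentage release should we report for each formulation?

Report about 52% fatty acid release for the Tween 80 emulsion with stearin and about 70% for the one with olein.

Each portion contains 0.50 g of fat, which at 870 g/mol is 0.575 mmol of triacylglycerol. With two releasable fatty acids per molecule, complete digestion would yield 1.149 mmol and consume 11.49 mL of 0.10 M NaOH. The stearin emulsion required 0.60 mmol, giving 0.60/1.149 = 52%, and the olein emulsion required 0.80 mmol, giving 0.80/1.149 = 70%. The volumes already account for blanks and incomplete ionization, so they need no further correction.

Could the gap reflect different starting droplet sizes, and hence different areas available to lipase? That would require the stearin to emerge as appreciably coarser droplets. Here both fats are molten during emulsification, have similar viscosities when hot, and are blended equally with the same algal oil. Both also receive the same ample dose of Tween 80 and five passes at 125 MPa. Their starting sizes should therefore be close, and a small difference is unlikely to produce a gap this large after 2 h of digestion. Lecithin could give a different size, but it is not part of this pair, and droplet size does not enter the calculation of how much acid was released.

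The difference of about 17 percentage points is in the expected direction, since the high-melting triacylglycerols of stearin can remain crystalline at digestion temperature and resist lipase. Present the values of 52% and 70% with the standard deviations of the triplicate batches, stating that they are percentages of the two releasable fatty acids per triacylglycerol. The lecithin formulations can be calculated from their own corrected volumes at 8.7 percentage points per mL.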